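In a fruit fly's testis, cones of actin travel down a bundle of 64 developing sperm, wrapping each in its own membrane. In a mutant, the cones can make that journey normally and leave the sperm unwrapped. Watch only the movement, and you will call a failed bundle healthy.

Now picture an engineer casting microscopic channels in a polymer and cellulose film. Fresh from the mold, they look excellent. But water softens this material, and after soaking and heat sealing much of the depth is gone.

Both observers see something real, and both credit it with an outcome they haven't examined.

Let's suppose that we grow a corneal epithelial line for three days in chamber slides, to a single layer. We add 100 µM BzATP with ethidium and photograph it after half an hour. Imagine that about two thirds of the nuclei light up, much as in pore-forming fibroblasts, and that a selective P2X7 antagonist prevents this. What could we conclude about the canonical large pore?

Again we would be observing less than we want to claim, and whatever fails beyond our observation gets scored as working. The bright nucleus is our moving cone or freshly cast channel. The unexamined outcome is passage of cations up to roughly 900 Da, far bigger than ethidium. We risk announcing a pore that isn't there, and the antagonist tells us only that the receptor is involved.

Unlike the engineer, we can't fix this just by inspecting later. We need a bigger probe. At least one corneal line matches fibroblasts in ethidium-positive fraction while excluding TO-PRO-3, so ethidium alone can't establish the pore. Its ethidium uptake also starts later, which our photograph would hide.

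So give each dye its own wells in both cell types, keeping vehicle and antagonist controls. Record every few seconds for at least 20 minutes at 37°C, ignore shedding cells, and compare onsets. Conclude in favour of the large pore only if both dyes enter in an antagonist-sensitive way.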